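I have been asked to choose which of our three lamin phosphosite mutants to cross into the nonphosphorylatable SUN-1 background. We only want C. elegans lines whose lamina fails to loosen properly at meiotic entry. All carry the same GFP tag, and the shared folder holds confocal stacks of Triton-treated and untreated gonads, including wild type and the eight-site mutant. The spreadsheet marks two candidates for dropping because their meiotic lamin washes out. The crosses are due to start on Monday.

Most people would rank the lines by lamin left after Triton and cross the winner. That could cost me two useful alleles, because the remaining phosphorylation may permit extraction while failing to support lamin's normal move into the nuclear interior.

So I need the untreated gonads before I drop anything. I will take one equatorial slice per nucleus, since a projection mixes rim with interior, and use mean intensities to get Q = (rim − background)/(interior − background). For each gonad, D is the mean Q of crescent-shaped transition-zone nuclei divided by the mean Q of mitotic nuclei. Wild type should fall below 1, and I will compare each line directly with it, counting gonads as replicates.

Any line whose D rises toward 1 stays on my crossing list, however well it extracts. If it also resists Triton, its loosening is strongly impaired. Lines that look normal both ways can wait.

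The ratio's extra sensitivity rests on few mutants and has no established cutoff, so I will check our gonad-to-gonad scatter before trusting a negative.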